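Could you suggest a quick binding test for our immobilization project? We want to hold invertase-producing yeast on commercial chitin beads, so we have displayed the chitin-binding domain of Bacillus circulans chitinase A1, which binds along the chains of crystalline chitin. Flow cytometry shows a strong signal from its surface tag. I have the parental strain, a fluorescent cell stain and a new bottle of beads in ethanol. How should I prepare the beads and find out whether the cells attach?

Washing the beads is all the preparation you need. Untreated chitin can give a misleading negative when the displayed protein recognizes only non-reducing GlcNAc ends, apparently because too few are reachable for a cell to grip several at once. That situation calls for partial chitinase digestion. Your domain binds along the chains, so the intact surface already offers plenty of sites.

1. Let the beads settle, remove the ethanol solution and rinse them several times in binding medium. Residual ethanol could stress the yeast.
2. Grow the displaying and parental strains under matching conditions. Stain both, wash away spare dye and bring them to the same density in that medium.
3. Combine each strain with beads at three cells per bead. Prepare tubes from independent cultures so that you can judge reproducibility.
4. Transfer 200 µL to a fresh tube, add 1 mL of medium, invert and leave for two minutes.
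5. Invert again, give the beads ten seconds to sink and draw off the liquid. Perform this wash once more, keeping the timing identical between tubes.
6. Photograph about ten comparable fields per sample. Count the cells on beads and the cells lying free, and do not mistake yeast stuck to each other for yeast stuck to chitin.
7. Calculate attached/(attached + free) for each culture. This describes only the cells left after washing. If you need an immobilization yield, count the input and the discarded washes too.

A consistently higher fraction for the displaying strain supports attachment through your domain. If both strains score low, take that as poor adhesion under these conditions and examine the domain's folding and linker, since a visible tag does not prove that the protein works. If both score high, check the washing and nonspecific sticking.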